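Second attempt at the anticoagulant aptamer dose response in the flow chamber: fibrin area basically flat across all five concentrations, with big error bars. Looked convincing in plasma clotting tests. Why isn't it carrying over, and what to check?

My best bet is that the chamber's trigger is overwhelming or bypassing the aptamer, especially if the plasma result was an aPTT and the surface carries tissue factor. Try tenfold and hundredfold less tissue factor. Collagen alone can leave too little fibrin to inhibit in short runs at arterial shear, so even an FXIIa inhibitor may show more clearly with some tissue factor in the coating. That varies between setups, so if FXIIa is your target, check both surfaces with corn trypsin inhibitor. With those error bars, though, a real effect could also be hidden.

The readout is the next suspect, because endpoint area saturates and anticoagulants often just delay fibrin. Reanalyse any time courses for onset and integrated intensity, normalised to each donor's vehicle. Reduce scatter by recalcifying immediately before each run and randomising dose order.

The third possibility is too little active aptamer. Platelet surfaces can protect target enzymes, and unmodified aptamers, particularly RNA, can degrade in blood. Refold it consistently in its binding buffer, restore both calcium and magnesium, and extend the range tenfold.

To separate these, run vehicle, your top dose and an established inhibitor of the same target in duplicate, at current and reduced trigger, using one donor. If both inhibitors work only at low trigger, the surface was responsible. If neither works, check that vehicle fibrin is well above background and that hirudin abolishes the signal, since labelled fibrinogen also binds platelets. If only the aptamer fails, spin down the spiked blood and repeat the clotting test. Lost activity suggests degradation or sequestration, while retained activity points to limited potency under flow.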